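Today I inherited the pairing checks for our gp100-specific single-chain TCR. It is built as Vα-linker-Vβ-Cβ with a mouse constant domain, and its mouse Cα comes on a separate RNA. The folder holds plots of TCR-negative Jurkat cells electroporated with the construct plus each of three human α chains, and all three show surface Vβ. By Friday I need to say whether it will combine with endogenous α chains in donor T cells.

I would expect those positives from nearly any α left without another partner. What counts is mispairing that withstands competitors, so I will add full-length β, Cα, and both. The β must be nonparental and from another Vβ family. Once Cα is present, Vβ staining also reports correct assembly, so I need a sharper readout. I will silence CDR3α by point mutation, verify expression without multimer binding, and add intact parental α. Recovered binding means Vα replacement. My verdict will rest on whether that persists under competition and in donor cells, above mutant plus Cα.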